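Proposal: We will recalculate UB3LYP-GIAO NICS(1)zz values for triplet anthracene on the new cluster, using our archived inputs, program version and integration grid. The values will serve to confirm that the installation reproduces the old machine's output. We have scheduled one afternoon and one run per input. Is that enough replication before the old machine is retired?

Review: Checking a procedure against itself can give false confidence, because any error in the shared choices goes unseen. Stored rabbit sera, for instance, can reproduce their old potency although freshly vaccinated animals give a different one.

That trap requires a conclusion reaching beyond the conditions held fixed. It would arise if you labelled these rings, since UB3LYP overstates triplet antiaromaticity in small acenes by about 10–30 ppm, even without appreciable spin contamination. You would then need full π-space CASSCF-GIAO, or at least UHF for comparison.

Your conclusion, however, concerns two computers, and holding the method fixed is exactly what it requires. The calculation involves no random sampling, so one run per input is enough. Keep the afternoon's schedule, and accept the installation if the energies and shieldings match the archive within numerical tolerance.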